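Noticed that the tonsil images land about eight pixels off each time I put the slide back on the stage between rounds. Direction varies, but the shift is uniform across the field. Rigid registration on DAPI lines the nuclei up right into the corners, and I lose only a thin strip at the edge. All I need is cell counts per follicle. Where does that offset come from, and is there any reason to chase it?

The offset comes from the slide seating slightly differently in its holder each time, perhaps with a little stage positioning error. Eight pixels is only a few microns at typical magnifications, which is normal for remounting, and there is no reason to chase it. A uniform shift with nuclei aligned into the corners is exactly what rigid registration is meant to correct.

For your counts, I would carry on as follows:

- Register every round to the same reference DAPI image, and apply each round's transform to all its channels.
- Crop to the area shared by all rounds.
- Segment the nuclei and outline the follicles once, then reuse those masks throughout.
- Leave a margin around follicles when imaging, and exclude any cut off by the edge, since they would be undercounted.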